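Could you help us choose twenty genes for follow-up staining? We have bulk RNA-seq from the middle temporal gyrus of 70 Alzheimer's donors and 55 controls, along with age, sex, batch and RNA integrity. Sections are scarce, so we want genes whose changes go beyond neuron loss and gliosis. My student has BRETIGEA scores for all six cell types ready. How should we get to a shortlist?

Plan to rank genes after adjusting for your recorded covariates plus neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Leave out oligodendrocyte progenitors (OPCs), whose BRETIGEA markers barely covary in cortex, so their score depends on which markers you pick.

Confirm this before ranking. Calculate the median pairwise Pearson correlation among each type's top 100 markers. Roughly 0.4 upward is usable, while 0.1 is suspect. Then rescore 100 times with 50 random markers from the top 500 (OPCs: 25 from 250), and correlate the runs. Drop types with both weak correlations and unstable scores.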